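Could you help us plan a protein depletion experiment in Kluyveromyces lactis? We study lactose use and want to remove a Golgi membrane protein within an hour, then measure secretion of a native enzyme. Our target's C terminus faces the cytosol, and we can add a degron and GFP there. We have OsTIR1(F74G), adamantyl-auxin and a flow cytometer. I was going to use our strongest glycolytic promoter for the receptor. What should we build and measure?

Start with a moderate promoter for the receptor, and build a weak version alongside it. In Saccharomyces cerevisiae, moderate ADH1 expression already provides enough OsTIR1(F74G). The very strong TDH3 promoter adds no benefit and can cause more degradation without auxin while leaving more target with it. Surplus receptor may occupy the target and ubiquitin ligase separately, although that is unproven. The evidence comes from a few abundant proteins in one strain background, so you must establish the best level in K. lactis.

1. Choose promoters known to be weak and moderate in your lactose medium, since strength may not carry over between species. Integrate each receptor cassette at the same locus. Include your strong promoter if you want to measure its penalty.

2. Add mIAA7 and GFP to the C terminus. This degron tends to disturb untreated levels less than mAID does.

3. Grow an untagged strain to obtain background B, and a tagged strain without receptor to obtain reference N.

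4. Give growing cultures 0.5 µM adamantyl-auxin as a starting dose. Record fluorescence, F(t), at 0, 15, 30, 60, 90 and 120 minutes.

5. Calculate two numbers for each promoter. Loss before treatment is 1 − (F(0) − B)/(N − B). The share left after treatment is (F(t) − B)/(F(0) − B).

6. Select the promoter that leaves least target at 60 minutes with tolerable loss beforehand. This choice matters most, because residual protein could sustain secretion and hide the effect you are seeking.

7. Interpret the curve in light of abundance. In S. cerevisiae, fairly abundant membrane proteins can drop by over 95% in an hour. The most abundant proteins may lose half or less, and extra receptor does not rescue them.

8. If loss before treatment remains unacceptable, consider an inducible receptor, validated in your species. Induce it briefly before adding auxin, because prolonged induction can bring that loss back.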